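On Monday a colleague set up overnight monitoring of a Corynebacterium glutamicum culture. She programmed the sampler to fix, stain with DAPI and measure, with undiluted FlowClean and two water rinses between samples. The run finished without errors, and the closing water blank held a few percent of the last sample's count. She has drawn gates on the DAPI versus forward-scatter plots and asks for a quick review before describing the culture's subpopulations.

The gates should wait until the run has been repeated with 1% FlowClean. When only two rinses follow, undiluted cleaner can reshape DAPI fingerprints, so a gated subpopulation could be a preparation artefact. Residual protease and detergent are the suspected cause. Going down to 10% does not remove the risk, and full strength buys almost no cell removal over water.

She should add 5 mL cleaner to 495 mL ultrapure water, pump it through every sample-contacting part after each measurement, including the transfer line, and then rinse twice with ultrapure water.

Her blank says nothing about distortion. Whether this species is susceptible is uncertain, since evidence across organisms is sparse. She can find out by splitting a pre-fixed sample among manual staining, automated staining with water washes, and automated staining with each cleaner strength. An acceptable wash keeps patterns within replicate variation.

She should also run about ten fully processed culture and water pairs, calculating 100 × blank concentration / preceding culture concentration. Roughly 1–4% will persist, and chasing 0.1% with stronger cleaner would be a mistake.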